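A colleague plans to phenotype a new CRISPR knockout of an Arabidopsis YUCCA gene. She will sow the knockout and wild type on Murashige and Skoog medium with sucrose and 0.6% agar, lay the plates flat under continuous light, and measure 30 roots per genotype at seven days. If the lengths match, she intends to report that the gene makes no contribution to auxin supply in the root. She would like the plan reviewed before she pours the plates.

Matching lengths would not support that conclusion. The mildly auxin-deficient mutant wei8-1 also has roughly normal root length on flat plates in the light. Grown vertically on firmer agar and shifted from darkness to light, it has badly impaired gravitropism and degenerating meristems, while wild type stays healthy. If her knockout responds similarly, those conditions will expose a defect that her plan could miss.

She should use 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar at pH 6.0, with rows of wild type and wei8 beside the knockout. After three days at 4 °C and two hours of light, the plates should stand upright at 22 °C for three days in darkness and four in continuous light. She should then divide each root's downward reach by its length and count degenerated meristems in propidium iodide-stained tips.

A normal knockout is informative only if wei8 clearly differs from wild type, and it could still have a milder deficit. I recommend switching to the upright plates before she sows.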